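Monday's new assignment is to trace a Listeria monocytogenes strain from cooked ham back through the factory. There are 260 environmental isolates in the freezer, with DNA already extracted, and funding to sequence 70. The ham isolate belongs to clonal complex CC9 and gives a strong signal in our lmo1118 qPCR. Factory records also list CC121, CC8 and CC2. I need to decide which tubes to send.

I can't discard the negatives just because the ham isolate amplifies. Near-identical members of one clone can differ in whether they carry lmo1118, so an isolate leaves my list only when it clearly belongs elsewhere.

I'll run known positives and negatives at my working DNA concentration and set each Ct cutoff just above the early true positives. CC9 negatives then get the other three assays, most frequent complex first. Late signals exclude nothing. I'll confirm the species of the unassigned leftovers, sequence them alongside a spread of CC9 positives, and judge matches by genome-wide distance.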